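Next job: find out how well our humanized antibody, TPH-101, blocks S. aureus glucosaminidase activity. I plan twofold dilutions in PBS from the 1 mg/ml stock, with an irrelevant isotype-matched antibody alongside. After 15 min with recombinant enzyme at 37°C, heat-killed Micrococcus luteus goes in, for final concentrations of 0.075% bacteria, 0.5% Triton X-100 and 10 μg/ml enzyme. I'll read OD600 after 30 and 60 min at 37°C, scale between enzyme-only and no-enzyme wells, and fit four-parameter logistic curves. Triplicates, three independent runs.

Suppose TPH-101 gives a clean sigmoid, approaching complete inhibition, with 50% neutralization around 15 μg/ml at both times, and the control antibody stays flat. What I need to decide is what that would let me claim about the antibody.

Glucosaminidase cuts the glycan strands of peptidoglycan, and the suspension clears as the walls break up. Heat-killed M. luteus is just the substrate here. Could dead cells misrepresent potency? That would matter for a claim about living bacteria, but I am measuring enzyme activity. Heat killing leaves the peptidoglycan cleavable, and every well gets the same preparation, so the readout suits the question.

The flat isotype curve argues against a nonspecific IgG effect, and agreement at 30 and 60 min shows that the midpoint does not depend on which reading I use. At 15 μg/ml, the antibody is about 100 nM, or 200 nM in binding sites, against very roughly 150 to 200 nM enzyme. That is near stoichiometric, so I will quote the enzyme concentration with the IC50 and not treat it as an affinity.

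I could claim that TPH-101 specifically and almost completely neutralizes recombinant S. aureus glucosaminidase in vitro, in a dose-dependent manner, with an IC50 of about 15 μg/ml against 10 μg/ml enzyme.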